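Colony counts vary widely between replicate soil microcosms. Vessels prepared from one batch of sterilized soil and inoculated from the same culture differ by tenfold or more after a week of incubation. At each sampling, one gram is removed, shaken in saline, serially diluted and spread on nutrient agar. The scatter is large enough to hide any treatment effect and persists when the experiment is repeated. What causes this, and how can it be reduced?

The likeliest cause is patchy colonization, which a one gram sample cannot average out. Bacteria move very little in unsaturated soil, so they stay near where the inoculum landed.

To locate the scatter, take three separate samples from each of three vessels and run duplicate dilution series from each suspension.

- If samples within a vessel disagree, distribution is probably uneven. Add the inoculum dropwise to the bulk soil, mix thoroughly and then divide it. Sample 5 to 10 g after mixing.
- If samples agree but vessels differ, suspect moisture or aeration. Adjust to 50 to 60% of water-holding capacity, standardize packing and closures, replace lost water by weight and randomize incubator positions.
- If series from one suspension disagree, suspect clumping or settling. Shake for 20 to 30 minutes with glass beads in 0.1% sodium pyrophosphate, pipette after a fixed settling time, and vortex and change tips at every step.

Count plates with 30 to 300 colonies, express results per gram of dry soil and analyze log counts. A standard deviation of 0.2 to 0.3 log units is a reasonable target. Include day zero counts to confirm an even start. Incubate uninoculated vessels alongside and plate them at every sampling, since even heavily irradiated soil can hold survivors that may regrow and be counted on nutrient agar. If they yield colonies, confirm which colonies in your counts are the inoculant, and autoclave and retest the soil before the next run.

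If scatter persists, prepare individual 10 g microcosms and extract four or five whole per treatment at each sampling, which eliminates soil subsampling error.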